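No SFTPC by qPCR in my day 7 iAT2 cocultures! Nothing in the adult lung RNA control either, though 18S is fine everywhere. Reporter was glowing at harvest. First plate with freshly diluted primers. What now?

Suspect the new primer dilution first. Adult lung should be loaded with SFTPC, so this plate says nothing bad about your cells.

- Remake both primers from stock, checking the pair and the arithmetic. A 10 µM working stock and 200 to 500 nM final is typical for SYBR.
- Run the remade and suspect dilutions on lung cDNA, with a no-template control and any previously positive cDNA. If only the remade pair works, rerun your samples.
- If only the old cDNA works, check GAPDH and repeat the reverse transcription, since abundant 18S can mask poor cDNA.
- If everything fails, check the annealing temperature and detection channel, then order a validated human SFTPC assay.

Keep the failed plate, because a correctly sized band on a gel would point to a detection problem.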